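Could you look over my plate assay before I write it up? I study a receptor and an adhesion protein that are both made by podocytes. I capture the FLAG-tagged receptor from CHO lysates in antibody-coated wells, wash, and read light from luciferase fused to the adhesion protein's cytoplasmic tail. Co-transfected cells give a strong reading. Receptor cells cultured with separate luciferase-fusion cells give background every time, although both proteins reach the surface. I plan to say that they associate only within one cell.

Run one more co-culture first. The receptor may capture a neighbour's adhesion protein only when its own membrane also contains that protein, so your separated populations could fail on every repeat.

Transfect one population with FLAG-receptor plus adhesion protein lacking luciferase. Culture it with cells expressing only the luciferase fusion, so captured light reports the neighbour's copy. Run your original mix alongside, and divide light by captured receptor. Signal above both a no-receptor control and separately grown, pooled lysates supports association between cells. If both mixes stay dark, report it as undetected under these conditions.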